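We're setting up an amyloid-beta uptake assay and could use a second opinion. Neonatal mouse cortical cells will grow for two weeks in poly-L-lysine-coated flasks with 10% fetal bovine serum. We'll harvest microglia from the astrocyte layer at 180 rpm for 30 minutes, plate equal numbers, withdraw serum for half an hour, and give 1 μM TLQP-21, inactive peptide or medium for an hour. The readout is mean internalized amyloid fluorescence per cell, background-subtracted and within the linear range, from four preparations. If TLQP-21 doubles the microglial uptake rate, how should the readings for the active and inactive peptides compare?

My first question is which cells end up being measured, since shaking a mixed cortical culture could release astrocytes and oligodendrocyte precursors along with microglia. After two weeks, though, microglia sit loosely on top of a firmly attached astrocyte layer, and 180 rpm for 30 minutes is a mild harvest. Dislodging many precursors usually takes much longer shaking, so I'd expect a strongly enriched microglial population.

I can check how much the remainder would matter. If, as a rough allowance, 10% of the cells were unresponsive contaminants that took up as much amyloid as resting microglia, a true doubling would read as 1.9-fold. If they took up almost none, they would lower both means proportionally and leave the ratio at two. They would need to supply half the baseline signal to pull it down to 1.5-fold, which is implausible with this harvest.

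Next I wonder whether accumulated fluorescence reflects the uptake rate. The amyloid exposure time isn't given, and a very long incubation could narrow the difference through depletion of amyloid or saturation of the cells. But that requires uptake to be approaching a plateau, and nothing here suggests it. The readout is specified as internalized, background-subtracted and within the linear range, so with equal exposure times it should track the rate. Both peptide groups also share the same brief serum withdrawal and handling, so I see no reason for those steps to skew the comparison.

I'd therefore expect the TLQP-21 cells to show about twice the mean internalized amyloid fluorescence per cell of those given inactive peptide, with the inactive peptide close to medium alone. Absolute brightness may vary among the four preparations, but the ratio within each should be near two.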